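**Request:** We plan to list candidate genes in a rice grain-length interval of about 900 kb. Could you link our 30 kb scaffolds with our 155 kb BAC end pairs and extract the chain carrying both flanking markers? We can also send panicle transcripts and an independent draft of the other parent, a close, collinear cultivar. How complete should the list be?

**Reply:** You would be taking an inventory from a chain whose links are much longer than its members. Such a chain can get from one landmark to another while stepping over much of what lies between, and the bypassed pieces form separate chains alongside it.

Your BACs move about five scaffolds per step. The list could therefore miss many genes, including the causal one, although both markers are present.

Even dense BAC ends need nearer-range joins beneath them, so please send the other parent's draft, fragmented or not. We'll first join your scaffolds wherever unique anchors put them side by side on one of its scaffolds, with two pieces of support. It will contribute only order, orientation and rough spacing, so sequence differences between the parents stay real. Then we'll add the BACs and extract your interval.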